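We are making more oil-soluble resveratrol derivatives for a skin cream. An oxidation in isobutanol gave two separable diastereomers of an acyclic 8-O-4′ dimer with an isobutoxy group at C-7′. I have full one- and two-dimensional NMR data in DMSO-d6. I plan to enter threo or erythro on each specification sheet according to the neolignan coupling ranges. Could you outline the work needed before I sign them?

A quick reading of the couplings could put a threo label on your erythro material. In DMSO-d6, these diastereomers have practically indistinguishable H-7′/H-8′ couplings, and ROE correlations do no better. Replacing the hydroxyl with an ether does not cure this. Rotation about the central bond is the likely, though unproven, cause.

Base the sheets on carbon spectra recorded at matching temperature and concentration, with a few tenths of a ppm clearly resolved. Identify C-7′ and C-8′ through HSQC and HMBC. In these ethers C-7′ is the more downfield of the two, reversing the order in the alcohols.

Assign threo provisionally to the material in which both carbons lie about 0.5–1 ppm further downfield. Use literature values only when the solvent and C-7′ substituent match, since a solvent change can outweigh that gap.

If you have the corresponding alcohols, check the trend in acetone-d6. The alcohol with the downfield carbons should show about 7 Hz at H-8′, and its partner just under 6 Hz. That check is untested for ethers. Record relative configurations only, and mark any conflicting assignment as tentative.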